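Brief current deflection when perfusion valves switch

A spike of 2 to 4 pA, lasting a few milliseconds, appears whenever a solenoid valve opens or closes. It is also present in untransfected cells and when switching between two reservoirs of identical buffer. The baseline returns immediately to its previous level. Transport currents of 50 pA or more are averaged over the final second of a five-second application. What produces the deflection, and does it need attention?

The deflection is a switching artifact, almost certainly electrical pickup from the solenoid, and it needs no attention for these measurements. Switching the coil produces a brief voltage transient that couples into the headstage or the solution lines. A small mechanical jolt from the valve can look similar.

Its presence in untransfected cells and with identical buffers rules out a transporter or drug response. It also ends about four seconds before the averaging window begins and leaves the baseline unchanged.

Keep recording as you are. Just end the averaging window about 20 ms before the closing command, and take the baseline before the opening one, so neither includes a spike. The spike is a handy marker of valve timing, although the solution reaches the cell somewhat later.

If you later measure fast currents of only a few picoamps, move the valves and their cables away from the headstage and ground the valve housing, or subtract an averaged buffer-to-buffer switch.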